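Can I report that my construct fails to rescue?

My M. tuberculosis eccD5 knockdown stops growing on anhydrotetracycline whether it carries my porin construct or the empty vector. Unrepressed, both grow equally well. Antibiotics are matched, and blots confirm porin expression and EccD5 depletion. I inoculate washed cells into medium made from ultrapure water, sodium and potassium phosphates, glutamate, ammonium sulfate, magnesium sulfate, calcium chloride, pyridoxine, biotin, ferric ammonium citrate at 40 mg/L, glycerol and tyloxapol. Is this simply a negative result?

Yes, you can report it as one. The time to doubt weak rescue is when the medium contains the copper or zinc of ordinary 7H9. Either can inhibit a porin-expressing ESX-5 knockdown, so dropping copper alone does not solve it. The warning sign is a lag in the unrepressed porin strain, which can occur even though wild type with that porin grows well.

Your ingredient list includes neither metal, and you wash the inoculum. You do add iron, but the standard amount is tolerated. The equal growth of your unrepressed cultures fits with all this, so there is no reason to reformulate anything.

Go ahead with the usual presentation. Plot OD600 against time for independent cultures, show both plasmids with and without repression, and put the blots beside the curves. Give the full medium composition in your methods. State that this construct did not restore growth on glycerol during EccD5 depletion under these conditions. Keep the claim to your construct, since a band on a blot does not prove that it forms working channels.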